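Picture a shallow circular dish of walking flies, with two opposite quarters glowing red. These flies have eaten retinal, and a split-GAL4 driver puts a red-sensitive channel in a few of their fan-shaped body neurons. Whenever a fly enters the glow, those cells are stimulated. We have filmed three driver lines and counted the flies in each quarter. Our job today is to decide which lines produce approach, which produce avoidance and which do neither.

Take the number in the light, subtract the number in the dark and divide by the total. Suppose, just for the arithmetic, that our lines give +0.3, zero and −0.3. You will want to call them attractive, neutral and aversive.

But what would they have scored without those neurons being activated? To find out, we cross empty split-GAL4, whose two halves lack enhancers, to the same effector. We raise, feed and illuminate those flies identically, and run them between our experimental groups. They can be consistently attracted to red light, even when empty conventional GAL4 flies show no attraction. The evidence is slim and the cause unsettled, which is why you measure it yourself.

Now imagine that this control gives +0.3. Subtract it from each line, and our effects become zero, −0.3 and −0.6. The apparent attraction has gone, and the line that seemed indifferent now points to avoidance. Testing more flies against zero would only make us surer of the wrong answer. So report experimental mean minus matched control mean, with a confidence interval based on independent groups.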